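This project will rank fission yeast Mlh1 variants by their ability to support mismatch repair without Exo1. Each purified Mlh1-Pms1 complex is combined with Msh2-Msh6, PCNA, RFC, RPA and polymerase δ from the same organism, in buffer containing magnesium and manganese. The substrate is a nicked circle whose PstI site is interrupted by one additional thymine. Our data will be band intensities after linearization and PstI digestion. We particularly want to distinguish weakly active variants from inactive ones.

**Origin of the signal.** Fragments appear whenever both strands are broken at or near the diagnostic site. Repair allows this, but PstI also nicks the insertion-free strand of unrepaired DNA. An Mlh1-Pms1 incision on the opposite strand, within roughly five nucleotides, then usually completes the break. Blanks lacking Mlh1-Pms1 or its activators would miss this, allowing a variant that merely nicks to appear weakly repair-proficient.

**Substrate checks.** We will first expose closed, supercoiled substrate to PstI alone and look for nicked circles, then confirm with oligonucleotide heteroduplexes nicked near the mispair. Where feasible, we will use C-C instead, which reduces the problem without eliminating it.

**Primary comparison.** Every variant will have its own background reaction with only polymerase withheld. Msh2-Msh6, the remaining proteins, DNA, nucleotides and metals will be identical. This pairing matters most, because variants may differ in nicking.

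**Calculation.** Percent cleaved will be 100 × fragments / (fragments + full-length linear DNA). We will tabulate both raw values and rank variants by complete reaction minus background. An endonuclease-dead complex, tested once, should remove background caused by nicking.

**Mispair dependence.** We will limit polymerase δ strand displacement by using low enzyme concentrations and a 3′ nick. Values obtained without Msh2-Msh6 will not be subtracted, because its absence can increase displacement. Instead, we will substitute a mispair-binding mutant equivalent to budding yeast Msh2-Msh6(F337A), with which mispair-dependent repair should vanish. Suppression of displacement is not universal, so we will check whether omitting the complex gives more displacement than adding the mutant.

**Interpretation.** Small differences will be treated cautiously, since some molecules scored as background might be repaired when polymerase is present. The artifact should involve a small share of the DNA and weigh most on the weakest variants. We will remeasure it if we remove manganese or add Exo1, as either may reduce it.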